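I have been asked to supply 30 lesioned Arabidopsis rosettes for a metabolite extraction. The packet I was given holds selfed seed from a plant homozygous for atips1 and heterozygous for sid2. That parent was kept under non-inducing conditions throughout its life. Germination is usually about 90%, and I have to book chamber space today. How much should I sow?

My first instinct is to sow about 50 seeds, since sid2 is called recessive and three quarters should form lesions. But dominance depends on the trait and background. In atips1, one defective SID2 copy prevents lesions, so only the quarter with two functional copies will be useful. Fifty seeds would give me about 11 rosettes.

I will therefore plan with p = 0.25. For about 97.5% confidence, I need N plants such that Np − 2√(Np(1−p)) is at least 30. That takes 165 plants, or about 185 seeds after allowing for germination.

The evidence for this dominance rests on one allele combination, and stronger induction might change it. The parent tells me nothing because it was never induced. I should genotype some seedlings and watch the heterozygotes beside atips1 single mutants, matching light, day length and age, since later induction gives fewer lesions. Clean heterozygotes beside lesioned controls would support my plan.

I must also genotype any clean plants I keep, because only a third should be double homozygotes.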